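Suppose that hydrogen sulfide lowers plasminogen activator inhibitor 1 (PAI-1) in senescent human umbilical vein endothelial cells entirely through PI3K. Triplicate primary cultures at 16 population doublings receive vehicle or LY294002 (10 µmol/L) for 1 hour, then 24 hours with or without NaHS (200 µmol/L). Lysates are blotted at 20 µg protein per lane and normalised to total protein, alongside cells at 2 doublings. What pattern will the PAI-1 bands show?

Let's draw five lanes: young cells, then senescent cells with vehicle, NaHS, LY294002, and both compounds. Senescent endothelial cells make more PAI-1, so we start with a stronger band near 45 to 50 kDa at 16 doublings than at 2. If sulfide lowers it entirely through PI3K, blocking that enzyme should remove the drop.

Could toxicity imitate this pattern? We would need enough death or selective cell loss to change PAI-1 per microgram of surviving protein, since equal loading already corrects for having fewer cells. NaHS at 200 µmol/L gives a short pulse of sulfide, much of which escapes or oxidises early, and it is generally tolerated. LY294002 at 10 µmol/L is a usual working dose. It can slow growth and cause some apoptosis, but these cells are barely dividing, and extensive loss over a day in complete medium is unlikely.

We should also ask whether the inhibitor moves PAI-1 by itself, through basal PI3K activity or other targets such as mTOR. A modest shift is plausible, but our inhibitor-only lane measures it. It would spoil the comparison only if it drove the band to the floor or saturated the signal, and we have no particular reason to expect either. Because inhibition is reversible, we keep LY294002 present throughout the 24 hours.

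We should therefore see a faint band in young cells, a strong band in senescent vehicle cells, and a weaker band after NaHS, though not necessarily as faint as in the young cells. LY294002 alone should leave the band strong, near the senescent vehicle level or somewhat shifted, and LY294002 plus NaHS should look about the same as LY294002 alone. The deciding observation is that NaHS lowers PAI-1 without the inhibitor and no longer lowers it with the inhibitor present.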